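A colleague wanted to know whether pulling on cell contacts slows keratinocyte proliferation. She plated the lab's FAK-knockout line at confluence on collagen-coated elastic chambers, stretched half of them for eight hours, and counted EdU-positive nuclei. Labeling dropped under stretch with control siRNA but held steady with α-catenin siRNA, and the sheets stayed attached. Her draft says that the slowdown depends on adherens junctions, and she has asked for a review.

Most people would simply compare stretched with static cultures for each siRNA, and that is right here. The comparison misleads when stretch also activates growth-promoting FAK, which can conceal junctional inhibition even in cells with few visible focal adhesions. Her cells have no FAK, so inhibiting it would add nothing.

She should calculate stretched/static EdU ratios within each experiment and compare their logarithms between siRNAs. Her interpretation is reasonable for this line. Because other labs report mixed effects of junctional load, she should check that the direction holds across at least four independent experiments.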